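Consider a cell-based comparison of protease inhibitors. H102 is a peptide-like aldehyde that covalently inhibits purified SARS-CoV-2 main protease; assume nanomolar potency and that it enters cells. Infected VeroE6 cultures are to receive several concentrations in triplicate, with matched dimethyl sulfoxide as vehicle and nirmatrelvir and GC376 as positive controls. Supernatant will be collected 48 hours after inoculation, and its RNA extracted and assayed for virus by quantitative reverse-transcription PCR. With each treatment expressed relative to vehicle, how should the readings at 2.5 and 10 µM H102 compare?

Let's trace the path from target to signal. The main protease cuts the viral polyproteins into the components needed for replication. If we block it, cells make and release fewer genomes, and over 48 hours the difference from vehicle compounds through successive rounds of infection. We are given nanomolar potency and cell entry, so micromolar doses should suppress that output.

Could we instead lose viral RNA because H102 harms the cells? Aldehydes can react with host proteins, and supernatant PCR does not report cell health. But for cell loss alone to produce a tenfold to hundredfold fall, we would need to lose roughly most or nearly all of the productive monolayer. Related peptide aldehydes, including the active form of GC376, are generally tolerated by these cells well above 10 µM, and nothing given marks H102 as different. Viability in parallel uninfected wells would document selectivity, but toxicity is unlikely to drive the result.

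We should also consider where these doses sit on the cellular curve. Efflux from VeroE6 cells, protein binding and aldehyde metabolism can push cellular potency well above the enzyme value. That could leave some replication at 2.5 µM, giving the fourfold higher dose room to do more. Conversely, if 2.5 µM already stops replication, both readings will sit near the floor set by residual input RNA and assay sensitivity. This affects the size of the gap, but gives us no reason to expect a reversal.

We should therefore expect both readings to be below vehicle, with 10 µM giving the lower viral RNA and strong suppression, in the same direction as nirmatrelvir and GC376. The difference need not be fourfold, and it will look small as a percentage of vehicle if inhibition is already nearly complete at 2.5 µM.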